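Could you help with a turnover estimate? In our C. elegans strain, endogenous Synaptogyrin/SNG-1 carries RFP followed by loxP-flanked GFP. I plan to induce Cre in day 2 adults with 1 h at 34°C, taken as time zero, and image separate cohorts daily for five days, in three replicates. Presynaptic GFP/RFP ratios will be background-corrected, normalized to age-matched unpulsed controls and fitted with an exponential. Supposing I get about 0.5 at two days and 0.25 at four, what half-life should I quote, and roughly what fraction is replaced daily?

I'll follow an SNG-1 molecule through the experiment. If it was made before excision, it carries both colours, travels to a synapse and cycles with vesicles until it is removed. Its replacements carry only RFP. The normalized GFP/RFP ratio therefore tracks the old share of the presynaptic pool.

At time zero, though, its neuron is still making green protein. Cre has to accumulate and recombine, existing messenger RNA has to decay, and protein already in transit keeps arriving. I'd roughly expect a delay of hours. To matter much, it would have to approach a day, and then the first two days would show a smaller fractional drop than the next two. Here both intervals give a halving. Likewise, a substantial group of neurons escaping excision would pull the curve towards a plateau, and these values show no sign of one.

Meanwhile, the worm spends an hour at 34°C, dampening translation and inducing chaperones, which the unpulsed controls never experience. Could I be measuring stressed turnover? Once back at its usual temperature, the animal should largely recover within hours to a day, so most of the five-day window samples recovered neurons. A large burst of degradation would make the first interval steeper, which again I don't see. The delay and stress could partly offset each other, but the halving from day two to day four gives the same rate well after both should have faded. Separate cohorts also spare each worm repeated mounting and bleaching.

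I'd quote an apparent presynaptic SNG-1 half-life of about two days, for adults pulsed on day 2. The rate constant is ln(2)/2, or about 0.35 per day. The fraction replaced over a full day is 1 − exp(−0.35), or about 29%, so roughly 30% daily, assuming the total pool stays approximately steady.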